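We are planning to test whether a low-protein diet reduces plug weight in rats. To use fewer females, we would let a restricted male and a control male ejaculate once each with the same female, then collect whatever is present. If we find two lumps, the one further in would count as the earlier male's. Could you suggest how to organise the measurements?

Check ownership before trusting location. In bank voles, a mixed plug that breaks leaves both males' protein in the innermost lump and only the later male's in the other, and even a single lump can be mixed. Rats may or may not follow suit.

One practical route is to label one male with dietary carbon-13 lysine and test both ends of each lump by mass spectrometry. Leave mixtures out of per-male weights. Compare your diets using single-mating plugs, adding seminal vesicle mass as an index if it tracks those weights in both groups.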